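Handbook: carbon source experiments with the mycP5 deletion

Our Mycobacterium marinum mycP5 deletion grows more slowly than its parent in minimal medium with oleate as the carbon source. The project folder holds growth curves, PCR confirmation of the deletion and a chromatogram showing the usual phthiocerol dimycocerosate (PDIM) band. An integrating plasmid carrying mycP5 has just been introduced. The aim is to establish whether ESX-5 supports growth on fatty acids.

Check the outer membrane before interpreting the curves. Leaky cells tolerate losing this normally essential gene, so making the deletion selects for envelope faults, including ones that leave PDIM intact.

1. Grow the exact parent, deletion and complemented deletion to OD600 1.0. The last separates gene from background. Add an MspA porin-expressing strain, if available, to show what leakiness looks like.
2. Make tenfold dilutions in 0.5% agar at 37°C, and spread 10 ml over each of three 7H10 plates per strain.
3. Add discs with 200 µg ampicillin plus 25 µg clavulanic acid. These act in the periplasm and therefore report entry.
4. When growth is confluent, calculate zone areas as π × (diameter/2)². Judge them against replicate variation, since no threshold exists.
5. Read enlarged zones in both deletion and complemented strain as a probable background defect, provided restored PE_PGRS secretion proves the plasmid works.
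6. In that case, claim only the oleate phenotype that the plasmid reverses, and specify the leaky background, because it may hide uptake defects.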